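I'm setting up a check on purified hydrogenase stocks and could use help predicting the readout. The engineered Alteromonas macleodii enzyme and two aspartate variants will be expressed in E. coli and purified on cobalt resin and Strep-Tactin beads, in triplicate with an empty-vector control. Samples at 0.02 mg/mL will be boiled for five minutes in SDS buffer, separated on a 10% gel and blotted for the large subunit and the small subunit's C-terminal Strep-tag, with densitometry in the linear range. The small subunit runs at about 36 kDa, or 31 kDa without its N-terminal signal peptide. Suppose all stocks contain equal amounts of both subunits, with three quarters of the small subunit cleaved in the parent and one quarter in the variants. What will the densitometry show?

Let's draw the small subunit with its signal peptide on the left and the Strep-tag on the right. Cleavage removes the left end, so both forms keep one tag. Boiling in SDS separates the subunits, and a 10% gel should resolve 36 from 31 kDa, provided we don't run them too close to the dye front.

Could the antibody favour one form? We have the same epitope on both, far from the cleavage site, and the proteins are denatured. Their similar sizes should also give similar transfer. To make a three-to-one mixture look even, we'd need a threefold bias, and there is no good reason to expect that. Any shared bias would also leave the ninefold difference in band ratios between parent and variants intact.

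Could another protein contribute? It would have to survive two affinity steps, react with the antibody and run at one of these positions. That is unlikely, and our empty-vector lane should reveal it. Signal is also adequate, since a 10 µL load contains 200 ng of protein, with roughly 70 ng of small subunit.

So we expect similar large-subunit bands in all three stocks, and similar totals when we add the two small-subunit bands. The parent should show about 75% of its Strep-tag signal at 31 kDa and 25% at 36 kDa, while both variants show about 25% at 31 kDa and 75% at 36 kDa. The empty-vector lane should be essentially blank. Dividing the lower band by the sum gives us the cleaved fraction.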